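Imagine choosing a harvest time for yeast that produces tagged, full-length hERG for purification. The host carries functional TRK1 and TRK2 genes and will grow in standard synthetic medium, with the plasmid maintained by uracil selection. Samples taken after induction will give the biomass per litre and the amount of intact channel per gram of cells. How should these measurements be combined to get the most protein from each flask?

The amount available at time t is biomass multiplied by channel content. With X(t) in grams of cells per litre and q(t) in milligrams of intact hERG per gram, the yield is

Y(t) = X(t) × q(t).

Potassium would need special attention if X depended on uptake through hERG. That happens in trk1Δ trk2Δ rescue assays, where the channel supports growth at 5 and 10 mM KCl but not below 2 mM. Because that evidence is from one strain and labs report different outcomes, such assays need their own titration against empty vector.

This host has both native transporters and grows even on trace potassium. Uracil selection maintains the plasmid whether or not the channel conducts. Neither X nor plasmid retention requires hERG activity, so there is no rescue concentration to find.

Induce replicate flasks, measure X and q at each sampling time, and multiply them within each flask. Average the products across replicates. Density alone is insufficient, because channel content can fall while biomass rises. Keep the standard medium and harvest when mean Y is highest.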